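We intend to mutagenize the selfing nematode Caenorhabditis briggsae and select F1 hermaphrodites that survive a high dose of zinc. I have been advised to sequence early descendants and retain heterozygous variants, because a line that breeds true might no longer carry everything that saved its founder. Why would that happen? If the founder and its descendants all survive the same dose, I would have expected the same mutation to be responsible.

The founder and its descendants can survive for different genetic reasons. In C. elegans, animals heterozygous for loss of both csnk-1 and doxa-1 survive excess iodide, while either single heterozygote does not. The method follows from tracing such a pair through a screen.

1. New mutations are heterozygous in the F1. A survivor could carry one dominant allele, or be a/+; b/+ for two recessive alleles that act together. Selection cannot tell these apart.

2. Selfing halves heterozygosity each generation. Without selection, the chance that a site remains heterozygous after n generations is (1/2)^n.

3. Suppose a/a gives survival by itself. Continued selection favours its fixation, after which b is no longer needed.

4. Suppose also that b/b is lethal. Ignoring linkage and zinc selection, the fraction of living descendants carrying b is 2/(2^n + 1), or about 6% after five generations.

5. The resulting a/a line breeds true and is rescued by the wild-type gene, although a/+ alone would never have survived the screen.

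Selection for one allele with purging of the other is the likely explanation for loss, though lethality plus a bottleneck at transfer or freezing could also produce it. The evidence for loss itself is one C. elegans isolate with closely linked mutations and an inferred founder genotype, so treat it as an open possibility in your species.

Under either explanation, b is most likely to be found early and in heterozygous form. Sequencing late and keeping only homozygous calls misses it on both counts.

Freeze and sequence the earliest unbackcrossed descendants, keeping heterozygous calls. Recreate a by CRISPR in a clean background, and test a/+ and a/a hermaphrodites at the original zinc dose. A true dominant will protect a/+. If only a/a survives, map the trait, test the early candidates in that interval, and compare double heterozygotes with each single heterozygote, keeping lethal alleles balanced. Accept a one-gene explanation only when the recreated a/+ animals survive as the founder did.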